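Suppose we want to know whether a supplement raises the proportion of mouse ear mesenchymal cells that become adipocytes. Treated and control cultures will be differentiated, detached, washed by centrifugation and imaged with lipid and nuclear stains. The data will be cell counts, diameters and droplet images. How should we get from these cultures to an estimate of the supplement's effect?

The usual wash keeps only the pellet, but these cultures yield floating adipocytes, so it removes cells we mean to count.

Let a suspension contain A adipocytes and N other cells. The true proportion is A/(A + N). If washing retains a share r of adipocytes and s of the others, we observe rA/(rA + sN). In a mixed population, these agree only when r equals s. Pouring off floating adipocytes lowers r and understates differentiation, which can distort the treatment difference.

Keeping only the surface is no solution, since it omits pelleted cells, and in some cultures, such as six-day OP9, even large adipocytes pellet.

Recovery must therefore be checked for each condition. Spin a small sample and examine surface, supernatant and pellet for nucleated, lipid-rich cells. Compare counts and sizes against a well-mixed, unspun aliquot to reveal losses.

For the assay, harvest and wash the floating layer and retain the pellet too. Sum A and N across fractions, calculate each culture's proportion, and subtract the control mean from the treated mean.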